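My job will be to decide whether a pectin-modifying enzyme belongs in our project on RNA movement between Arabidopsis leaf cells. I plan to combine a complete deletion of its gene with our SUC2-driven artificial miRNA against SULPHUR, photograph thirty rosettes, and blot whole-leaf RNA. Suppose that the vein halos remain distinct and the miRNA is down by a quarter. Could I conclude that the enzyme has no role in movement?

Anyone would first suspect a leaky allele, but a complete deletion leaves no residual enzyme from that gene.

Still, I would be removing one piece and reading only the final state. If another mechanism maintains that state, even an important piece will look idle. I remember this from vinculin, a protein held shut at two places. Weakening one fastening gives no droplets with its partner talin, because the other keeps it closed.

What could maintain my halos? Companion cells release the RNA into sieve elements, mostly through primary plasmodesmata, and young leaves receive it from the phloem. That probably lets bleaching survive a serious shortage of secondary plasmodesmata. I would credit the halos to healthy local spread, blame any narrowing on the lower RNA level, and perhaps drop a real movement gene.

So I couldn't draw that conclusion. I'll cross the deletion to an ATML1-driven line, where RNA made in the epidermis has to pass through secondary channels to bleach the mesophyll. The sign to seek is a partly greener blade, ideally with SULPHUR mRNA raised in whole leaves but at parental levels in the epidermis. Some movement mutants do contain less miRNA, so I'll measure it in both tissues and keep the gene if the mesophyll/epidermis ratio falls below the parent's.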